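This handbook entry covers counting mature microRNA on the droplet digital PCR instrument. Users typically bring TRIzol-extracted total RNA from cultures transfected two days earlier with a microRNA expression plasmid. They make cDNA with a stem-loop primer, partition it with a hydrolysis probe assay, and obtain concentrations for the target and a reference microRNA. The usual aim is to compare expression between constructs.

A count taken straight from these extracts may overstate expression, because carried-over plasmid can also yield positive droplets. Most of this signal needs reverse transcription, so negative no-RT droplets cannot exclude it.

1. Remove the DNA by incubating 5 µg RNA, 4 units RNase-free DNase I, 2 µL 10× buffer and 40 units RNase inhibitor in 20 µL for one hour at 37°C. Include a DNase-free duplicate for comparison.
2. Add EDTA to 5 mM to limit hydrolysis, inactivate for 10 minutes at 75°C, and chill.
3. Remeasure and reverse transcribe 10 ng per 15 µL to keep inputs equal. Dilute the cDNA if droplets saturate.
4. Divide the duplicate's target-to-reference ratio by the digested sample's ratio to estimate inflation. A value near one indicates little interference.
5. Process RNA-free plasmid both ways to verify susceptibility and digestion. The evidence comes from a few qPCR assays, so yours needs checking.
6. Compare constructs using digested samples, since plasmid carryover may differ between them.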